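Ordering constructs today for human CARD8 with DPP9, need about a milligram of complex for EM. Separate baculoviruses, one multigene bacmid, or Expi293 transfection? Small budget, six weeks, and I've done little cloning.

Go with Expi293 cotransfection, assuming you have access to the cells. Baculovirus takes three to four weeks to reach expression, and a multigene bacmid adds cloning. Separate viruses are the fallback if your lab already runs insect cells.

Order sequence-verified, ready-cloned mammalian plasmids, checking Addgene first: tagged CARD8, its noncleaving S297A mutant, and differently tagged short-isoform DPP9. The inhibited complex contains both full-length CARD8 and a freed C-terminal fragment, so add that fragment as a ubiquitin fusion to generate its native N terminus.

Test plasmid ratios in 30 ml, using PEI to save money and 1 µg total DNA per ml. Scale to 1 or 2 litres, harvest at 48 to 72 hours, and purify through CARD8's tag, then SEC. A milligram may be optimistic, but 100 to 200 µg makes plenty of grids.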